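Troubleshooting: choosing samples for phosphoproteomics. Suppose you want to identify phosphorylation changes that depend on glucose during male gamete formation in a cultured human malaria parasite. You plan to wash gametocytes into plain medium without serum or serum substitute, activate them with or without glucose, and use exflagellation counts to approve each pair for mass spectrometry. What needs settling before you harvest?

Settle whether the glucose-fed sample exflagellates reliably, because every protein comparison rests on it. In Albumax-free medium, P. falciparum NF54 stripped of serum exflagellates erratically despite abundant glucose, so you risk comparing two stalled samples. My bet is that the cells miss some other ingredient of serum, though I wouldn't rule out a little protein just cushioning them during handling.

Returning to 10% serum defeats the purpose, as it supports full exflagellation with no glucose added. With 0.1%, NF54 exflagellates fully when given glucose and fails without it. That trace brings an estimated 5 µM glucose, against roughly 100 µM for a half-maximal response.

For your parasites, my first try would be 10 µL human serum per 10 mL in all washes and activation media, with either 11.1 mM glucose or none added. Count an aliquot of each beside a reference containing glucose and 10% serum. Ignore rounding, which deprived males still manage.

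Harvest only when the fed sample matches the reference and the deprived sample has no centres. Failing that, titrate serum before booking the instrument.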